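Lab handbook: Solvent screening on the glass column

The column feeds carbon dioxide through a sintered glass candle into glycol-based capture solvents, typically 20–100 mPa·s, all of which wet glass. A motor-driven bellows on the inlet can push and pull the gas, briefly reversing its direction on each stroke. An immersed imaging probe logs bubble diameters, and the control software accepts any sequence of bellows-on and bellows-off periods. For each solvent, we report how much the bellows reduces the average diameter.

Program every bellows-off baseline period before the candle receives its first stroke. Suction probably draws solvent into the sinter and tightens its passages, so bubbles can remain a quarter to nearly a half smaller after the motor stops. Allow for this lasting thirty minutes or until the candle is dried. An alternating program, or a warm-up with the bellows connected, would make the bellows seem less effective than it is.

1. Fit a clean, dry candle in a clean, dry column. The previous user's pulsing may otherwise still affect it.
2. Valve off the column while setting stroke and frequency, and position the probe on steady gas. Even a setup test exposes the pores.
3. Wait for a plateau, then log the whole baseline for as long as you intend to pulse. This supplies the number-mean diameter S and a drift estimate, which a fixed order needs.
4. Start the bellows and match the mean outlet flow, because throughput also affects size. Once the trace flattens, log all pulsed data to obtain O.
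5. Enter 1 − O/S as the result. Extend the baseline trend through the pulsed period and check that S − O is well beyond it, so that drift is not credited to the bellows.
6. If the booking allows, stop the motor and follow the diameter P for an hour. File 1 − P/S by elapsed time. Never merge P with S or use it for detrending, since it describes an altered candle.
7. Overlay the three histograms. Declare recovery only when both shape and mean are back within baseline scatter, because a flat trace can still be too low.
8. Drain, wash and dry everything between replicates, then confirm the starting diameter. Further logging on one fill only remeasures the same run.

The supporting evidence is slim and concerns sealed cells with alumina diffusers, so the size of the effect here may differ. Use step 6 to measure it, and give a spare fill an equally long session without pulsing to check for changes due to time alone.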